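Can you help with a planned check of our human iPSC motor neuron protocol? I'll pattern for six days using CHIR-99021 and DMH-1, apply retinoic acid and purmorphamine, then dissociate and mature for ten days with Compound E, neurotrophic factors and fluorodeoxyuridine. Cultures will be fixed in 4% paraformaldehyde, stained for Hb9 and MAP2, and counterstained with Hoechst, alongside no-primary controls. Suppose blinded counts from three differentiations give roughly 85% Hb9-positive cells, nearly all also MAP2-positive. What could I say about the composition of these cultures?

You could say that your cultures are highly enriched for motor neurons, with roughly 85% of cells identified as such by Hb9 and MAP2 staining across three differentiations.

Hb9 is a standard marker of postmitotic motor neurons, and MAP2 confirms that the positive cells are neuronal. Some spinal interneurons also express Hb9, but they are a small population, and your protocol would have to produce them in preference to motor neurons on a large scale to change the conclusion. Retinoic acid and purmorphamine direct cells towards the motor neuron progenitor domain, and Compound E drives those progenitors to differentiate, so any such contribution should be minor.

Blinded counting and clean no-primary controls support the figure. Report it as a percentage of Hoechst-positive nuclei, giving the value for each differentiation and the spread. It describes the final cultures, after fluorodeoxyuridine has depleted dividing cells. The remaining 15% or so are Hb9-negative, and their MAP2 staining will tell you how many of those are neurons too.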